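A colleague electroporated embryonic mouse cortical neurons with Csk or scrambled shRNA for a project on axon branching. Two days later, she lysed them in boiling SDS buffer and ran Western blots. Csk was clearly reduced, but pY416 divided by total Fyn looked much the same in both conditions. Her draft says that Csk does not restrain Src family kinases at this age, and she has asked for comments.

These blots cannot support that conclusion. Csk is recruited to the plasma membrane, while Fyn also sits in perinuclear compartments with little Csk. That unaffected pool probably masks a local rise, and dividing by total Fyn does nothing to separate it.

She needs fresh cultures, because the useful measurement begins with intact cells. She should label them with 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C, quench twice with 50 mM glycine, and extract in 1% Triton X-100 buffer with protease and phosphatase inhibitors. Leaving out SDS is essential, since the kinases are recovered only through their attachment to biotinylated surface proteins.

After saving some cleared extract, she should bind the rest to streptavidin beads, wash, and blot the eluate beside the saved input. She should divide eluate pY416 by input pY416 and compare that ratio within each knockdown and scrambled pair across independent preparations.

A stronger eluate band over unchanged input would support activation near the membrane. Probing eluates for total Src and Fyn will show whether more kinase was simply recruited.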